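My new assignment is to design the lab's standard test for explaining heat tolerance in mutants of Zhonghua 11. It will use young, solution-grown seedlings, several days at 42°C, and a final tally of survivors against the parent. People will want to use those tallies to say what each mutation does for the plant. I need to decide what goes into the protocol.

The usual first move is to fix one humidity for everyone. That would give me repeatable tallies with drying built into them, because shoots dehydrate even above a full reservoir. Saturated air spares more parental seedlings and trims the advantage of a water-conserving mutant. I therefore need every genotype at 65% and 100% relative humidity, heated long enough that some humid plants still die. I also need leaf relative water content through 36 hours to show who actually stays hydrated. I'll require both humidities and the leaf measurements before anyone assigns a mechanism.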